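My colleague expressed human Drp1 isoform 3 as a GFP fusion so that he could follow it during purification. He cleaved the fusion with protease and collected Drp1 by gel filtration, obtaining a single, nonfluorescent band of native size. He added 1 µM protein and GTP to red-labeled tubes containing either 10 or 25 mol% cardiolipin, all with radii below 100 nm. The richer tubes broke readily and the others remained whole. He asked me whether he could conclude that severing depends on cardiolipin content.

His reading is sound. GFP becomes a problem when it remains on Drp1 during the assay. It can weaken the enzyme from either terminus, and successful cutting by a mixture with untagged protein then says little about the fusion. He removed the GFP before the protein ever met a membrane, so his chambers contain one untagged species, and no separate test of the fusion is called for.

He should finish the analysis in the normal way. For each composition, he should divide the number of severed tubes by the number present at the start, using the same observation time and comparable radii. Independent chambers should serve as replicates, with a run lacking GTP to account for mechanical breaks.

The outcome also makes sense, since Drp1 without adaptors needs roughly 20 mol% cardiolipin and his tubes are thin enough to cut. Other groups' results are not uniform, so he should try intermediate compositions before quoting a threshold for his own system. The broader conclusion can stand.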